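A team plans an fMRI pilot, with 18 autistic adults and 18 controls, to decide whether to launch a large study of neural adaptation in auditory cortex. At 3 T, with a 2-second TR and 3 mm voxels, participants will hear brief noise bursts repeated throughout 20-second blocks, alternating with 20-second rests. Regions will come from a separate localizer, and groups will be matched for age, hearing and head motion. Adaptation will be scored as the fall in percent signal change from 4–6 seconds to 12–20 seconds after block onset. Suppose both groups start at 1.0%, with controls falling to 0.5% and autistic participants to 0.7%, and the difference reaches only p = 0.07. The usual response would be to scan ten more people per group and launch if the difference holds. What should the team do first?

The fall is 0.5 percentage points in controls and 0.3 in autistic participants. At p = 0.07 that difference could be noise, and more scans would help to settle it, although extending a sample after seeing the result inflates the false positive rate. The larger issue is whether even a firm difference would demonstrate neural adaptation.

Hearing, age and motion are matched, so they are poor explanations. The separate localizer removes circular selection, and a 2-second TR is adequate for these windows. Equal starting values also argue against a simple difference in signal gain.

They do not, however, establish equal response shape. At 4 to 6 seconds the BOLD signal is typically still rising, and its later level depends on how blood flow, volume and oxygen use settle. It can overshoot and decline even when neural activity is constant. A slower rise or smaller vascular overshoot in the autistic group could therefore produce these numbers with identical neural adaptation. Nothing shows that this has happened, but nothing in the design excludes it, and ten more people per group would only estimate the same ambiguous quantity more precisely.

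Does the pilot contain any view of response shape when there are no sounds to adapt to? The rests provide one. After stimulation, BOLD normally dips below baseline. Each burst contributes such an undershoot, and during the block those dips subtract from the responses to later bursts. The early window largely escapes them, while the late window does not. A group with a weaker undershoot could thus start at the same 1.0% and finish higher with identical adaptation. It should then also dip less after the block, which only the data can show.

The team should first extract each participant's signal at about 26 to 30 seconds after block onset, relative to the four seconds before onset, and compare the groups. They should then estimate the group difference at 12 to 20 seconds with the early response and this undershoot as covariates. Plotting the full timecourses will also reveal whether one group rises more slowly.

If the autistic group has a shallower undershoot and adjustment removes the gap, the pilot does not justify launching on a claim of altered adaptation, although adjustment can also remove a real effect with a shared cause. If the gap persists with comparable undershoots, adaptation becomes more credible and merits a confirmatory sample of a size fixed in advance.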